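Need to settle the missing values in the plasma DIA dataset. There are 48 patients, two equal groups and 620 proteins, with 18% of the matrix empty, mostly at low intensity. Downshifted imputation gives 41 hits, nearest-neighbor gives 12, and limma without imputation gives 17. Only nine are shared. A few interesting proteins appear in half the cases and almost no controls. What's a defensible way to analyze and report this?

I'd use limma without imputation as the primary analysis, with a separate detection test for proteins largely absent from one group. Your gaps mostly reflect low abundance, so nearest-neighbor imputation tends to fill them too high and erase differences, while downshifting can create significance from the values you chose. Limma alone understates differences near the detection limit, which is why you need both tests.

1. Check missingness per sample against group, batch and run order. Look at hemolysis and platelet markers too, since different sample handling can produce case-only proteins.

2. Run limma on normalized log2 intensities for proteins observed in, say, at least 12 of 24 patients in each group. Use trend=TRUE and robust=TRUE, include batch and key clinical covariates, and apply Benjamini-Hochberg correction at 5%.

3. Compare detected versus undetected with Fisher's exact test. Filter without reference to group, for example to proteins seen in 6 to 42 of the 48 samples, and correct across that whole set. Detection in 12 cases versus one control gives a p value of about 0.0007 before correction, so your candidates may hold up. Use Firth logistic regression if you need covariates.

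4. Inspect those candidates' chromatograms for coeluting fragments, ideally from at least two peptides, and check whether the positive cases share a medication or subtype. Report detection counts, since imputed fold changes would be arbitrary.

5. Put all three original analyses in the supplement, with effect sizes, adjusted p values and observed counts. Flag the nine shared hits as least sensitive to method, but don't require overlap. Compare effect sizes too, because some disagreement will just be proteins straddling the cutoff.

If you'd prefer one ranked list, proDA models intensity-dependent dropout directly and is a good alternative. Choose before seeing its hits, and state that the plan followed exploratory comparisons.

For any protein central to the paper, confirm by PRM or immunoassay, ideally in independent patients.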